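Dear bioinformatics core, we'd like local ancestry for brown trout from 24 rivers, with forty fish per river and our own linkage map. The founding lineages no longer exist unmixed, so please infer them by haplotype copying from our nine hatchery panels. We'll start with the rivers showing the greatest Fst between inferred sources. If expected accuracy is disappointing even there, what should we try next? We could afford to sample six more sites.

Before spending that money, consider that the lineages reach the model only second hand. When intermediaries carry the information, two origins are separable mainly where some intermediary leans towards one of them. Moving the origins further apart may achieve little.

Your intermediaries are hatchery stocks, which could each be about equally related to both founders. If so, you might conclude that even your best rivers are intractable, or use all six sites seeking still more divergent mixtures.

In human data, high source Fst is little assurance of high expected accuracy, probably because donor suitability varies so much. A measure of panel contrast, Rst, is somewhat more informative. The evidence is narrow and doesn't cover trout, so we would use it as a diagnostic.

We would first compute Fst from both sources to each hatchery panel, divide the squared difference by the mean of the pair, and average the nine results. There is no accepted cutoff, so we would rank all 24 rivers. If the disappointing ones have high Rst, we would look into old admixture or a very small minor contribution. If they have low Rst despite substantial source Fst, the panels are the likely trouble. In that case, use your six sites for wild donors likely to be closer to one founder than the other, and we will refit to see whether Rst and expected accuracy rise.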